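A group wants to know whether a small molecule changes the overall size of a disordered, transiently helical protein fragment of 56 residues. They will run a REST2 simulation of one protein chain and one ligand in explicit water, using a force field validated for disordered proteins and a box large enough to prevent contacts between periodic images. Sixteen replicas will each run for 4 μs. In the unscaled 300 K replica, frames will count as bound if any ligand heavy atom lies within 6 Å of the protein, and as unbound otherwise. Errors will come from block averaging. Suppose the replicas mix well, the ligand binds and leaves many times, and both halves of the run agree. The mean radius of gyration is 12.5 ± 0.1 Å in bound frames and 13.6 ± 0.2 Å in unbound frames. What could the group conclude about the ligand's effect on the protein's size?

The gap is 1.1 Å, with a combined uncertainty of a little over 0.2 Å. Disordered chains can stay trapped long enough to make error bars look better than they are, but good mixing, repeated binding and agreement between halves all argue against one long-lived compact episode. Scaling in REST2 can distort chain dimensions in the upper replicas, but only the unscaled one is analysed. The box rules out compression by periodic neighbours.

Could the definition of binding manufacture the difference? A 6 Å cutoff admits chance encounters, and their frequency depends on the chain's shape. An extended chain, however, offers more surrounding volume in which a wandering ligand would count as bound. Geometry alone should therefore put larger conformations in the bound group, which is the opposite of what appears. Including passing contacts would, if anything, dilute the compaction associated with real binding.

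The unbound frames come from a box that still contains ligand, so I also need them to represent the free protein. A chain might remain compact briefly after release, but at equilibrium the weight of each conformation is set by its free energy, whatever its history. Whether a finite run actually delivers those weights in its unbound subset is another matter, and agreement between halves cannot reveal an offset that both halves share. Here I have to rely on a result observed in computational experiments, because theory alone would reassure me. The unbound frames of a disordered chain are sometimes larger than the ligand-free protein by around an ångström despite passing the usual convergence checks, while the bound frames match it. This rests on few systems, has no established explanation, and may differ in size or direction for this fragment. It is nevertheless enough to produce a gap like this one without any compaction.

I would conclude only that the two sets of frames differ, and leave the ligand's effect open. The group needs a protein-only REST2 run with matching force field, box and temperature ladder, again with sixteen replicas of 4 μs. Comparing its mean with 13.6 Å will show whether the unbound frames were a fair reference. I would claim that binding shrinks the fragment only if 12.5 Å lies below that independent mean by clearly more than their combined error.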